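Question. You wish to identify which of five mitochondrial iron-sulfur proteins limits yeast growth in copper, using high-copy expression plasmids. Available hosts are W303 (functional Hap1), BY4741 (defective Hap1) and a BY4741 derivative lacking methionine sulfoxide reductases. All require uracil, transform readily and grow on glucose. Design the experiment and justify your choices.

Model answer. The method detects a component only when its abundance sets performance. Under favourable circumstances, quite different amounts may serve equally well. Seedlings slightly low in auxin, for instance, root almost normally on horizontal plates, but for unknown reasons fare badly on vertical plates moved from darkness to light.

Here the favourable circumstance is functional Hap1, which regulates respiratory genes and probably leaves mitochondria with surplus capacity. W303 therefore risks a false negative.

I would choose plain BY4741. Its mild defect allows extra ferredoxin to protect against copper, an effect missing in W303 and suppressed by restoring HAP1, though not established for other proteins. I would reject the reductase mutant, because that antioxidant defect abolishes rescue. Using minimal glucose medium at 30°C, I would titrate copper nitrate around 0.6–1.1 mM, then compare each plasmid with empty vector, with and without metal, in three independent experiments. Any confirmation in W303 would use weakened alleles, looking for increased copper sensitivity.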